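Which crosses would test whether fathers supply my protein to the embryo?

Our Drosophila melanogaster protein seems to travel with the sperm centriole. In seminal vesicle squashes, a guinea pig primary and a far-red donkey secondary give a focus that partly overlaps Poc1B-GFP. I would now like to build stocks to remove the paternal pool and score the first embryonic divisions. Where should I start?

Going straight to crosses could mean chasing a paternal pool that does not exist. Donkey and goat IgG secondaries usually mark this part of mature sperm by themselves, and that signal also partly overlaps centriole markers.

Establish the protein's presence first. Detect your primary with a chicken IgY or alpaca VHH conjugate. Experience with these is limited, so verify that secondary-only and nonimmune guinea pig IgG slides are blank under matching conditions. Judge mature sperm, as younger cells can hide the problem. Build the stocks once a fluorescent fusion confirms the focus.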